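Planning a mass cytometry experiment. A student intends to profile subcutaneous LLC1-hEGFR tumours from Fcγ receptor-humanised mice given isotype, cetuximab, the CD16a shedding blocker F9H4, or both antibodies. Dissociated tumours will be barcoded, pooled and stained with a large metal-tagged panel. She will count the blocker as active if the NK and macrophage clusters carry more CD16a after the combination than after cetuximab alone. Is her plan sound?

Her groups are right, but her decision rule could discard an active blocker. In this model, the combination lowers CD16a on tumour NK cells and macrophages, although it inhibits tumour growth. On blood NK cells, F9H4 prevents the loss that cetuximab causes. Metal tags report surface receptor just as fluorescent tags do, so a larger tumour panel cannot supply the missing comparison. She needs to put blood through the instrument too.

A workable schedule uses 7–10 mice per group, with 0.1 mg of each antibody given intraperitoneally on days 5 and 6 after inoculation and weekly thereafter. She should follow tumour growth and take blood and tumour from every animal on day 21. The panel needs a viability reagent, CD45.2, CD3ε, NK1.1, CD49b and a human CD16 clone that does not compete with F9H4. Clone 3G8 will serve if it is compatible.

For each tissue, she divides the number of CD16a-positive NK cells by the number of all live NK cells and multiplies by 100. The first comparison is cetuximab against isotype in blood, because there must be a loss before anything can be rescued. The second is the combination against cetuximab. Monocytes are no substitute, since they may have no loss to prevent.

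Preserved CD16a in blood indicates systemic activity. It does not prove that cleavage is blocked, because surface levels also depend on synthesis, internalisation and which cells are present. Nor does it explain the tumour fall, which may involve internalisation, cytokines or continued shedding.

If she wants to draw conclusions from the tumour clusters, she should pass blood aliquots through the dissociation with and without an ADAM17 inhibitor. If digestion lowers CD16a or erases rescue, the processing needs fixing first. Otherwise, her next check is blocker occupancy in the tumour.

She should add blood to the run, judge systemic activity from its NK cells, and judge efficacy from growth.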